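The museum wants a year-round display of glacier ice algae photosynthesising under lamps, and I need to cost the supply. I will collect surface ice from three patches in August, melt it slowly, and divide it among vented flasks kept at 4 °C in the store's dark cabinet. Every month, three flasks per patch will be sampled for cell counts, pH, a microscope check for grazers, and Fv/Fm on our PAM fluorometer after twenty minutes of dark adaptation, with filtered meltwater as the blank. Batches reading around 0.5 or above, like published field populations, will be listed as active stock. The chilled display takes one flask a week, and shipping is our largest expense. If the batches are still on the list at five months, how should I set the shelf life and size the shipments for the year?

Five months on the list would tell me that the stored cells still have working photosystem II centres. What I am costing, though, is a flask that comes out of the dark and photosynthesises under lamps for seven days, and nothing in my monthly checks asks it to do that.

The measurement itself seems sound. Twenty minutes of dark adaptation is ample for cells already kept dark, the blank handles background fluorescence, and counts, pH and microscopy should reveal grazing or a collapsing batch. Three patches give me some protection against a poor collection. Darkness need not be fatal either, as these algae overwinter under snow, although they do so frozen, and at 4 °C they may use up their reserves faster.

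My real concern is that Fv/Fm is a ratio, and can stay high in darkness while carbon-fixing and repair capacity run down. Dead cells that have lost their chlorophyll barely affect it, yet may still look intact enough to count, so a surviving minority could keep a batch above 0.5. Field populations giving that reading were living in daylight, which makes the comparison less reassuring. My stock might recover perfectly well, or bleach within days of illumination, and I cannot tell which. Nor does five months justify twelve, and I probably cannot collect replacements once snow covers the ice.

I will not set a shelf life from the list alone. On arrival and each month, I will put one sampled flask per patch under the actual display conditions for a week, measuring oxygen change in light and dark on the first and last days. Shelf life will be the oldest age at which all three still show net oxygen production on day seven. Each shipment then needs one flask per week of that period, plus test flasks, and the year-round quote stays provisional until that period spans the gap between collecting seasons.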